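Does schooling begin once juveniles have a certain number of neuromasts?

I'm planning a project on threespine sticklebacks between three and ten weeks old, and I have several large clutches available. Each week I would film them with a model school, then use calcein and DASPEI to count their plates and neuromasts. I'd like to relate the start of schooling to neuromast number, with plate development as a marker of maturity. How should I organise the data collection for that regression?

Use fresh fish for each neuromast count, filming them first and giving them DASPEI only once.

Calcein tolerates weekly use, but restaining developing sticklebacks with DASPEI makes the neuromast labelling unreliable over time. This rests on anecdote, and not every lab sees the same thing. It matters for your regression because any undercounting would fall on the older fish, distorting the very relationship you want to estimate.

1. Each week, draw juveniles that have never had DASPEI, covering a range of lengths. Film them and record their schooling scores.
2. Put them in 0.2% calcein in zebrafish embryo medium for 10 minutes. One to two days later, give them 0.025% DASPEI in embryo medium for 15 minutes. Count both structures, measure length, and retire them from staining.
3. For plate histories, house another cohort individually and give it only the calcein bath each week.
4. Make sure old plates stay recognisable as new ones form in that cohort, and that you can score both structures in each segment of the double-stained fish at all sizes.
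5. Alongside this, test the effect yourself. Give a small group DASPEI on all your sampling dates, and compare its counts and brightness each time with first-time siblings at the same stage. Keep handling, anaesthetic and imaging alike.

If only the repeat group fades, stay with single staining. If both fade, look into stage, handling and the dye before collecting more. If both label well and agree to the end, you could reasonably follow individuals next time.

This is a serviceable design, though nobody has shown it to be the best, and it won't reveal the count at which a particular fish starts schooling. With your large clutches, go ahead with it and regress schooling on the single neuromast counts, allowing for length and age.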